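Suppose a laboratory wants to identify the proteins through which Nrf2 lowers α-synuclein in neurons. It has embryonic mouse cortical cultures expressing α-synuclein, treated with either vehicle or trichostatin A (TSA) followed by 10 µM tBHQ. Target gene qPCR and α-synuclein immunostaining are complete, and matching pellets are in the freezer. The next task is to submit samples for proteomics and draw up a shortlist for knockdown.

A search for mediators needs a treatment that actually lowers α-synuclein. TSA relieves neuronal repression of Nrf2, but adding tBHQ can induce target genes while leaving α-synuclein unchanged. From about 10 µM, tBHQ also stresses neurons, which may cancel the benefit, although that link is unproven. The frozen pellets could therefore yield a shortlist contaminated by injury responses.

Settle the activator before submitting anything. Expose separate astrocyte and astrocyte-free neuronal cultures for 8 hours to tBHQ (1, 10 and 50 µM) or CDDO-TFEA (5, 50 and 250 nM). Measure Srxn1 mRNA in the astrocytes, because repressed neurons cannot report Nrf2 activation. In the neurons, measure the stress gene Jun, and score survival at 24–48 hours. Among effective doses giving equal Srxn1 induction, choose one without Jun induction or death. Expect this to favour nanomolar CDDO-TFEA.

Prepare fresh samples with 1 µM TSA for 8 hours, then that activator for 24 hours. Proceed to proteomics once the combination lowers α-synuclein, neither drug does so alone, and Nrf2 knockout abolishes the effect.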